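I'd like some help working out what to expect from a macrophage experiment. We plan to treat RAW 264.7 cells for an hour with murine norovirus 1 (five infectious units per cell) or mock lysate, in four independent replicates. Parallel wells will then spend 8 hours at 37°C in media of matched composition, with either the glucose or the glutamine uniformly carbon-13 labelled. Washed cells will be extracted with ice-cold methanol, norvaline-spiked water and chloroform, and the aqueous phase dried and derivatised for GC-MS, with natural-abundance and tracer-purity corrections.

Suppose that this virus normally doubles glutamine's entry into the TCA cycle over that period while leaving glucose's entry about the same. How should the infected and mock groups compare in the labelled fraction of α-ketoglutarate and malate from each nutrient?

A labelled fraction reports a nutrient's share of a metabolite pool, so it depends on what the other sources contribute too. Uniformly labelled glutamine gives M+5 α-ketoglutarate and then M+4 malate. Glucose enters mainly as acetyl-CoA, giving M+2 forms on the first turn and heavier ones later. By eight hours, these rapidly renewed pools should largely reflect the balance of their inputs.

Could the tracers themselves slow the virus and hide its effect? Carbon-13 would have to alter metabolism substantially, but it changes individual reaction rates by a few percent at most. Your media are otherwise matched, so infection should proceed normally with either label.

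**Infected cells should show a higher glutamine-labelled fraction and a lower glucose-labelled fraction than mock cells, in both α-ketoglutarate and malate.** Glucose's share falls despite its unchanged entry because the extra glutamine carbon, which is unlabelled in those wells, dilutes it.

The rise in glutamine's share will be less than twofold. As a rough two-source illustration, a pool supplied 50:50 by glutamine and glucose becomes 67:33 when glutamine input doubles. The actual shift depends on the starting shares, other carbon sources and how early the change begins.

Look for increased M+5 α-ketoglutarate and M+4 malate with labelled glutamine, and for more M+0 and less total label in both with labelled glucose. That decrease is fully consistent with glucose entering the cycle at its usual rate.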